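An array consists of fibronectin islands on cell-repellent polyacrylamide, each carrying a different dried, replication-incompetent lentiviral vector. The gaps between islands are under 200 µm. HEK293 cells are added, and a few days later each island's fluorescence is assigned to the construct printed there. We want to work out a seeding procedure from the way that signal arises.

An island's signal sums cells expressing its own construct and cells expressing others. The second term requires vector or cells to travel. Free diffusion would suggest washing away loose vector, but dried vector appears to remain largely surface-bound, transducing cells that land on it. Washing therefore offers little, while its flow may carry vector or cells across the gaps.

Hence, minimise flow: seed without rinsing, wait 30 minutes at room temperature, and incubate in the same medium. This mechanism is untested, so estimate contamination as fluorescent cells divided by total cells on vector-free islands.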